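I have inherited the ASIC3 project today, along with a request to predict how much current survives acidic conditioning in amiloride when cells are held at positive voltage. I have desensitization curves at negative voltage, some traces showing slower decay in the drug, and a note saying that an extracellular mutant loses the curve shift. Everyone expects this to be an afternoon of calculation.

My first impulse is to reduce the block and leave gating alone. But that assumes the molecule shifting the curve sits outside the membrane field. If it sits in the pore and hinders desensitization, positive voltage will relieve both effects. For amiloride on ASIC3, I should expect very little shift to remain, around a tenth of a pH unit.

Do the decay traces help? They cannot settle this, because slowing persists even when the shift fades. Nor does the mutant settle it, since it might desensitize abnormally while binding drug perfectly well. I need to see its drug-free curve.

So I need rig time. I will collect control and drug curves at both voltages in matched solutions, going from pH 8 through 20 seconds of conditioning to a drug-free pH 6 test. I will check longer conditioning and use 0.05-unit spacing near the midpoint. Then I will fit with free slopes and compare control-minus-drug midpoints. Block and decay each get their own voltage comparison. Even if the shift follows block, I can claim only support for pore involvement.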